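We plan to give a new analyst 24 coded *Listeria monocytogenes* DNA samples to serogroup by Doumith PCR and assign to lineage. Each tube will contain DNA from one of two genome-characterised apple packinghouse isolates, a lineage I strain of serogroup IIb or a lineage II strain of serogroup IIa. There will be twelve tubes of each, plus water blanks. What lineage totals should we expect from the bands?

Inferring identity from a marker goes wrong when the material contains another group that also has it. With packinghouse isolates, that group can be lineage III, which is sometimes common there and can carry ORF2819. It then reads as IIb and gets added to lineage I, which is why unfamiliar sequence types need a phylogeny.

That error requires a third party, however, and your tubes hold only two known strains. The only source of a IIb pattern is your lineage I DNA. Have the analyst read IIb as I and IIa as II, and expect twelve of each, with empty lanes for the blanks.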